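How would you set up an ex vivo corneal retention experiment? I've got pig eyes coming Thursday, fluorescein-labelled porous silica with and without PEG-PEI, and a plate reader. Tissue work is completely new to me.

I'd dose intact eyes, rinse them reproducibly, then extract and measure the fluorescein left in a corneal punch. Aim for six eyes per formulation, three buffer controls, and practice spares.

- Request unscalded eyes, transport them chilled, and use them that day. Reject cloudy or scratched corneas, but skip fluorescein staining for damage.
- Sit each eye cornea up in a six-well plate, moisten with saline, and warm to 34 °C.
- Hold an 8 to 10 mm silicone ring on the cornea and add 50 µL at 1 mg/mL for five minutes.
- Remove the ring, tilt to 45 degrees, and drip on simulated tear fluid or PBS at 1 mL/min for 15 minutes, collecting timed fractions.
- Cut out the cornea, punch out the dosed area, and shake overnight in 1 mL of 1 M NaOH in the dark to dissolve the silica and release the dye.
- Spin and read the supernatant in black plates at about 490/520 nm. Treat the washes with NaOH too.

PEG-PEI can make these particles roughly 5 to 20 times dimmer, so comparing undigested signals could understate the coated ones' retention. Report percentage of dose retained, using standards made from each dosing suspension in blank corneal extract and digested alongside the samples.

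Before Thursday, check that 1% of a dose of each formulation is detectable. If possible, section a spare treated cornea, because PEI can damage epithelium and inflate retention.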